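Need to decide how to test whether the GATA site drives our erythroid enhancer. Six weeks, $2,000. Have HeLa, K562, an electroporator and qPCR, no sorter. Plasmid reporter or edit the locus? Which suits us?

Edit the locus in K562, using Cas9 ribonucleoprotein and analyzing the bulk population. That tests the site in its own chromatin, needs no sorter or cloning, and should cost roughly $1,200 to $1,600. HeLa lacks GATA1, so leave it out.

1. In week one, confirm by qPCR that K562 expresses the target gene, and check ENCODE for GATA1 binding at your site. Order two synthetic guides cutting in or right beside the motif, one cutting nearby outside any motif, and a nontargeting control.
2. In weeks two and three, electroporate about 200,000 cells with 50 pmol Cas9 and 100 pmol guide, scaling to your cuvette. After three days, Sanger sequence the region and estimate editing with ICE or TIDE, aiming for over 70% of alleles with the motif disrupted.
3. In weeks four to six, complete three independent electroporations, measuring RNA around day seven against two reference genes.

A drop with both motif guides but not the neighboring cut is good evidence. No change is less conclusive, since other enhancers may compensate.

Choose the reporter instead if the target gene is unknown or silent, or no guide cuts close enough. Compare wild type and GATA mutant enhancers on a minimal promoter in K562, provided you can borrow a luminometer. Ordering both fragments in week one gives you a cheap fallback if editing is poor.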